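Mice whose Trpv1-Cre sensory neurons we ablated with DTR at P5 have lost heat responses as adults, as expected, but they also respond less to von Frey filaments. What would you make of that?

Most likely you've ablated more than the adult heat-sensing population. Trpv1 is expressed broadly in developing nociceptors and later switched off in many, so Trpv1-Cre also marks many nonpeptidergic IB4/Mrgprd neurons and some A-delta cells. With a Cre-dependent DTR, those cells stay toxin-sensitive whether or not they still make TRPV1. Losing Mrgprd neurons reduces von Frey responses, so your result is plausible, but it doesn't show that adult TRPV1 neurons mediate them.

The quickest check is to stain lumbar DRG and dorsal horn for TRPV1, CGRP and IB4 in three or four mice per group, adding NF200 in the ganglia. Loss of IB4 cells and their band in inner lamina II, with large NF200 neurons preserved, would support this explanation. Estimate cells per ganglion, because percentages mislead when so many neurons are gone. Any spinal cord you've already banked could give you a first answer this week.

If the IB4 population is intact, I'd next consider altered dorsal horn maturation after losing so much input at P5, and then nonspecific toxin effects. Toxin-treated Cre-negative littermates test the latter, and a deficit in them relative to vehicle controls would call for a lower dose. Repeat von Frey blind, after an hour's habituation, across a full range of forces, and add brush, pinprick, cold and rotarod. Reduced cold responses would fit broad lineage loss, whereas poor brush responses or coordination would suggest damage beyond it. If the deficit remains unexplained, map a Cre reporter in DRG and cord at P5 and check even faintly labeled populations for loss. Weak early label fades with some drivers, so an adult map might miss cells the toxin could kill.

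If you want a heat-selective lesion, use intrathecal capsaicin or resiniferatoxin in adults, which targets cells currently expressing TRPV1 and generally spares baseline mechanical thresholds. Simply giving diphtheria toxin later in the same cross won't help, because the recombination has already happened. For a genetic approach, deliver a Cre-dependent ablation virus in adulthood, accepting less complete coverage. Your present mice remain useful as long as you describe them as a Trpv1-lineage ablation.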